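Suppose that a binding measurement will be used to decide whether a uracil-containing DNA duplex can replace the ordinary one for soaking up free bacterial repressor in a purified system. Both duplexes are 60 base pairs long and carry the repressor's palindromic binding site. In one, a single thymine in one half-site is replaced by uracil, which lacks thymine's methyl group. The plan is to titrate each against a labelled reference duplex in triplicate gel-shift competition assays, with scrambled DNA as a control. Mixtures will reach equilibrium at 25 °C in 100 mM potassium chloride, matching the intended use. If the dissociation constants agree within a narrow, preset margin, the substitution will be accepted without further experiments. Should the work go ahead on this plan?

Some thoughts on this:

Losing one methyl group can matter if the repressor touches it. Such a contact may be worth around 0.5 to 1 kilocalorie per mole, and with thermal energy at about 0.6, that means roughly two- to fivefold weaker binding. Triplicate competition assays can usually resolve differences of a few tens of percent, so a loss that size would show. The untouched half-site would not hide it, because a dimer contacts both halves and your measurement reflects their combined binding energy.

Duplex stability is a smaller concern. Uracil pairs with adenine just as thymine does, and one substitution in 60 base pairs should shift the melting temperature by a degree or less. In 100 mM potassium chloride, you will be working some 40 degrees below melting. Uracil excision could damage the decoy in cells or extracts, but it requires a glycosylase, which your purified system should lack.

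You might also wonder whether equal affinities could conceal different rates of binding and release. They could, but the amount of repressor left free at equilibrium depends on the concentrations and the dissociation constant. With decoy in excess, free repressor scales roughly with that constant, so agreement within, say, 20% means free concentrations within about 20%. Nor should faster release during electrophoresis distort the comparison much, since the complex you watch contains the same labelled reference in both titrations.

Finally, the flanking DNA offers a few dozen nonspecific binding positions. If each binds ten thousand times more weakly than the operator, together they contribute under 1% of the affinity. They are also shared by both duplexes, and your scrambled control would reveal unexpectedly strong background binding.

Yes, go ahead as planned. You are measuring the property that governs the intended use, at the same temperature and salt concentration, and I am confident that agreement within your preset margin is enough to accept the substitution.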